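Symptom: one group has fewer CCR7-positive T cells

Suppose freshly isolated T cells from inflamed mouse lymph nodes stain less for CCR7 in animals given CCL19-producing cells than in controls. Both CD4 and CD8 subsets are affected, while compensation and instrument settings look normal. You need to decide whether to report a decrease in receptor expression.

Compare acid-washed and mock-washed aliquots before reporting a decrease. Extra CCL19 in such nodes blocks antibody access to CCR7, and brief stripping largely restores staining to control levels. Outcomes differ among labs, so check your own samples.

Use 0.2 M acetic acid with NaCl, verifying the customary 0.5 M salt in an established protocol. Begin by trying 15–60 seconds on ice, then neutralize and stain. Process the mock aliquot identically in neutral buffer. Expect only acid to narrow the gap by brightening the dim group, and record that outcome as masking.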